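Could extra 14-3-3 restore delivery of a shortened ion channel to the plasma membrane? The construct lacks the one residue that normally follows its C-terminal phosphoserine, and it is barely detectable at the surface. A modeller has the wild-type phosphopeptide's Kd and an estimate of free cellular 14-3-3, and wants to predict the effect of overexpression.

Set the mutant's Kd to roughly 3 to 25 times wild type, and measure its phosphorylated fraction, f, on phosphate-affinity gels. Only phosphorylated tails bind, each with probability P/(Kd + P) at partner concentration P, so occupancy is f × P/(Kd + P). Raising P therefore drives occupancy towards f. Because the deletion also hinders phosphorylation, inferring Kd from surface loss blames affinity for both defects, although the phosphorylated mutant may outbind a functional relative. Verify this thinly supported multiplier by peptide titration, and remeasure f after overexpression, since binding can protect the phosphate.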